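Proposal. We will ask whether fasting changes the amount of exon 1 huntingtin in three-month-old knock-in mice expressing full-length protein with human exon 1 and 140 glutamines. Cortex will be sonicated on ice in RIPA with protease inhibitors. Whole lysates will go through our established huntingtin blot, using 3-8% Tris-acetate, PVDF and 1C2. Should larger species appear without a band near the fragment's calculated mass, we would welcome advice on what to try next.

Review. Degradation during extraction is the usual suspect, but cold lysis with inhibitors makes it an unlikely one. My concern is that you would be letting the large members of a mixture vouch for detection of the smallest. Each stage of an assay can favour some forms over others, so strong signals from the favoured ones say little about the rest.

Three stages matter here. 1C2 can miss endogenous exon 1 huntingtin despite its polyglutamine tract, for reasons still uncertain. PVDF can lose it while longer forms stay visible. And on your gel it can migrate near 100 kDa, far above its calculated mass, so even a visible band could be taken for a longer fragment. Any of these could persuade you that there is nothing to measure.

I would next try mEM48 on nitrocellulose, titrating from 1:50. It detects aggregates as well as the soluble fragment, so transfer the top of the gel too. Run lysate from an exon 1 transgenic mouse with about 140 repeats alongside, and let that define the position, which should be near 50 kDa if you move to a Tris-glycine gradient. The band must be absent from wild type. The antibody and membrane advice rests on limited evidence, and experience elsewhere is mixed, so test both antibodies on both membranes with spare cortex before using the fasted cohort.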